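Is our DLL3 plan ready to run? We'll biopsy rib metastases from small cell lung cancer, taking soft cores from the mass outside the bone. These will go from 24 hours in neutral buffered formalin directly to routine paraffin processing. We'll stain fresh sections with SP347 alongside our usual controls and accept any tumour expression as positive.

With skeletal samples, I look for a severe preparation step that the controls miss, because it can alter staining in either direction without their showing it. For this antibody, a day or two in formic/hydrochloric acid can both weaken true signal and give negative cells stained membranes, making a membranous-only result indeterminate.

That requires the tissue to meet the acid, however, and your soft cores are never decalcified. Their origin in a rib doesn't matter.

So yes, run it as written. Your usual controls represent these specimens properly. Look for granular cytoplasmic staining, with or without membranous staining, and count weak or mixed expression as positive under your normal rule.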